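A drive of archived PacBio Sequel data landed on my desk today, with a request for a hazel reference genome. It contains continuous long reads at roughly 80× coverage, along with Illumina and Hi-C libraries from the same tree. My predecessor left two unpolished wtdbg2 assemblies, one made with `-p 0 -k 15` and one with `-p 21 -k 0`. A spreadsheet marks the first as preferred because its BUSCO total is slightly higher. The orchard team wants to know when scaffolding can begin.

Before trusting that preference, I need to know what the second assembly contains. The first used plain k-mers, while the second collapsed homopolymers before seeding. Continuous long reads are rich in insertion and deletion errors, as noisy Nanopore reads are, so the same reasoning applies: the two seed types may pick up different overlaps and fail at different loci. Nearly tied totals could be hiding quite different gene lists. The evidence for merging is slim and comes from Nanopore data, so I must measure any benefit here.

First, I'll rerun BUSCO on both under one configuration and join the tables by identifier. This is the step that matters most. The number complete only in the second assembly, divided by all genes searched, gives me an approximate upper limit on what I can rescue.

Second, I'll align the assemblies and look for places where one continues through a contig end in the other. If the second offers no genes and no bridges, the spreadsheet's choice stands.

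Third, if they do complement each other, I'll feed them to quickmerge. The more complete one will be the query, with `-ml 10000` and an anchor cutoff, `-l`, close to the other's N50. I shouldn't count on reaching my upper limit.

Fourth, I'll set the merge beside both originals and a Flye assembly, keeping polishing comparable because base errors pull BUSCO scores down. I want more complete genes and longer contigs, with hardly any added duplication and a sensible length for hazel. A jump in N50 alone could just mean bad joins.

Fifth, I'll polish whichever draft passes, starting with three passes of Racon and three of Pilon, and remove haplotigs at thresholds read from this tree's depth histogram.

Last, I'll audit missing and doubled content with Illumina k-mers, then scaffold and repair misjoins using Hi-C. I'll tell the orchard team that their date depends on the gene comparison.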